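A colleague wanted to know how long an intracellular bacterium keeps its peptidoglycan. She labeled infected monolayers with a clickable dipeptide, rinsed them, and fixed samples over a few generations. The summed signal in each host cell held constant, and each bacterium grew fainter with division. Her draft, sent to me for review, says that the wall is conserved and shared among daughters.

Intracellular bacteria can go on building with leftover probe long after a rinse, even with plenty of unlabeled D-Ala-D-Ala present. Fast turnover with relabeling therefore looks just like inheritance of a stable wall.

She should find a fast, reversible inhibitor, show that it prevents labeling, and repeat the chase with and without it, sampling closely during the first hour. She should then withdraw it in probe-free medium. Loss of summed signal followed by recovery would expose hidden turnover. Her conclusion stands only if the label survives a verified block.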